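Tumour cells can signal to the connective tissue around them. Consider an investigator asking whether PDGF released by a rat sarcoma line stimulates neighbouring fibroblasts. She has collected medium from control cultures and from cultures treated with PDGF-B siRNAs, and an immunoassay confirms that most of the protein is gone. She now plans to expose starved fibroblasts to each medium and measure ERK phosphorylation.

She should first dilute the control medium stepwise until its effect falls just below maximum, then compare all media at that one dilution. The reason follows from a simple model, response = C/(C + EC50), where C is ligand concentration and EC50 gives half-maximal activation. Starting at 100 times the EC50, a 90% knockdown removes less than a tenth of the response. After twenty-fold dilution, it removes more than half. These figures are illustrative, and only titration reveals how much dilution, if any, her medium needs. Her conclusion applies to the dose tested.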